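Chromatography of culture fluid is used to identify the precursor from which a bacterium makes its brown pigment. For pyomelanin, that precursor can peak at the first tint and almost vanish as darkening proceeds, probably because it oxidises quickly. An analyst who waits for deep colour may reject the correct pathway.

Immunologists face something similar when comparing macrophage subtypes. Changing the medium after a day removes the inducing agents, but also a brief surge of inflammatory cytokines. Later collections lack these, and the subtypes appear to act alike on fibroblasts. In each case, the convenient sampling time falls after the distinguishing evidence has passed.

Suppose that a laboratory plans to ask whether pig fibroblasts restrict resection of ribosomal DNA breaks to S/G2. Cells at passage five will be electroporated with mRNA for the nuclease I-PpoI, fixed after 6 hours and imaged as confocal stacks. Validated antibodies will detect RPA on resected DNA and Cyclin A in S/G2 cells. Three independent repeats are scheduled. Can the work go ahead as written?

This design also infers the character of a response from one late look, by which time its early pattern may have been overwritten. The counterpart of the precursor peak or cytokine surge is the period when only S/G2 cells carry nucleolar RPA. In human cells this covers the first 2 hours, and G1 cells turn positive from about 4, possibly because repeated cutting sustains the damage. The match is imperfect, since the signal stays bright while the contrast disappears, so more sensitive detection would not help. If pig cells behave similarly, the laboratory would wrongly report no restriction.

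Early samples must be added, because fixation at 6 hours alone can hide cell cycle dependence. Collect at 0, 1, 2, 4 and 6 hours, check with γH2AX that both groups are cut comparably, and define RPA positivity against inactive nuclease. As species and delivery may shift the window, compare at the first point where both groups are damaged and S/G2 cells are positive. If the curves part and then meet, report that prompt resection depends on stage and that G1 resection emerges after prolonged exposure.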